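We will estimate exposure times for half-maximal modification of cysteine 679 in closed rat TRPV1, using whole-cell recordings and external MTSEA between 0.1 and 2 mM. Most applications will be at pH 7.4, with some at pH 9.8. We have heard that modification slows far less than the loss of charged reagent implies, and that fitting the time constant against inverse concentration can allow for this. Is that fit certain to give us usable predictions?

No, although it is the first model to try. The effect itself is real: at this site, taking 2 mM MTSEA from pH 7.4 to about 10 removes at least nine tenths of the charged form and only half of the rate. The reaction is most likely running near its ceiling, though alkaline solution might also compensate by adding thiolate or shifting gating.

We will first measure the time constant τ with fresh 2 and 0.1 mM reagent at pH 7.4, correcting for rundown and reading inhibition after washout. This directly tests proportionality, which requires twentyfold slowing. If the slowing falls well short, we will fit τ = τmin × (1 + K/C), leaving the intercept τmin free. Here K is slope divided by intercept, and C is total MTSEA divided by (1 + 10^(pH − 8.5)), using the measured pH.

Two points always define a line, so we will reserve 0.3 mM for validation at each pH. Where the prediction holds, we will expose for 0.69τ. Where it fails, we will move to concentrations at which rate scales proportionally.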